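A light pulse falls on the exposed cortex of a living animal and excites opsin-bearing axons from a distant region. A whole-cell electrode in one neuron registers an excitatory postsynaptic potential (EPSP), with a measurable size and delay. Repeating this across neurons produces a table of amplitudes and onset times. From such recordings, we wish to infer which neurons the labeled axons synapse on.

Write the response as roughly D + I, where D comes from labeled terminals on the recorded cell and I comes through other neurons. The term I requires those neurons to spike. The term D requires only that illuminated terminals release transmitter.

Tetrodotoxin (TTX) blocks spikes and therefore removes I. In slices it also removes D, which is why 4-aminopyridine (4-AP) is added there. Under strong light in vivo, however, D persists, presumably because the opsin depolarizes terminals sufficiently. The reason for the difference is unsettled, but it follows that TTX alone separates the terms, and copying the slice protocol introduces a convulsant unnecessarily. Each step follows from a condition of this argument.

1. D must be prompt and able to survive. Record baseline amplitude and latency at about 20 mW in a 400 µm spot, using 2 ms pulses singly and in brief trains.
2. I must be zero, even at depth. Apply 1 mM TTX topically, since lower doses might leave relays active, and verify that current injection produces no spikes.
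3. Only D can now remain. Repeat the stimuli, and read persistence as connection and disappearance as no detectable direct input.
4. D must be synaptic and of distant origin. In some cells, confirm its abolition by topical 20 mM NBQX plus 30 mM AP5. Exclude local opsin-expressing somata histologically.
5. I involves an extra spike and synapse, so it should begin later. Using about 15 tested cells per pathway, choose the cutoff c that best separates their pre-drug latencies. Expect c to be near 5 ms.
6. Under unchanged light, classify further cells as connected when latency is below c, with no drug. Substantial overlap invalidates this shortcut and leaves TTX as the test.

These premises have support only in mouse motor cortex with ChR2 or ReaChR, and a small D may go unseen. Check against a known wiring pattern, and recalibrate when light or expression falls or depth increases. If a known direct pathway fails, examine light and expression before turning to 4-AP.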